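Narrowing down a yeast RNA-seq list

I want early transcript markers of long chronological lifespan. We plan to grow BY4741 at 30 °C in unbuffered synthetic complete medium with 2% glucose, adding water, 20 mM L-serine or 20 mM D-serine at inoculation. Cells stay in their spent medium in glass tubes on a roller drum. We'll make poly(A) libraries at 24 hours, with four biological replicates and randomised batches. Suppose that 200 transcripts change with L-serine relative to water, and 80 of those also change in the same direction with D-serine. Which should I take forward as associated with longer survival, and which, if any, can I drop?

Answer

Subtracting the 80 shared transcripts would leave a tidy list of 120, but that only enriches for longevity markers if L-serine extends survival and D-serine does not. Nothing you describe measures either, so it is worth asking how safely D-serine can be assumed inactive.

It isn't inert in yeast. Cells take it up, and the dehydratase Dsd1 converts it to pyruvate and ammonia, the same products Cha1 makes from L-serine. It can also inhibit growth. In unbuffered medium with 2% glucose, chronological survival depends heavily on acidification and the fermentation products the cells are left sitting in. Either isomer could alter those conditions, or the stress resistance with which cells enter stationary phase. If both prolong survival, the shared 80 might be your best candidates.

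Other explanations for the overlap don't justify discarding it. An extra 20 mM solute is a small osmotic change in this medium, and four replicates with randomised batches make a processing artefact unlikely. At 24 hours, some differences could reflect how far each culture has passed through the diauxic shift, but that state can itself predict survival, and a marker needn't be causal. Nor are the other 120 necessarily specific to L-serine, since some may have just missed the significance threshold with D-serine.

Keep all 200 for now, and measure survival in all three arms by plating for colony-forming units over time from the same tubes you sample for RNA. If both isomers extend lifespan, prioritise the shared 80. If only L-serine does, prioritise transcripts that differ in a direct comparison of L-serine with D-serine, and demote those responding equally. If L-serine gives no benefit in your tubes, this list has no claim to mark long life. I wouldn't bet heavily on what D-serine will do, but I have little doubt that the expression overlap alone gives you no grounds to drop anything.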